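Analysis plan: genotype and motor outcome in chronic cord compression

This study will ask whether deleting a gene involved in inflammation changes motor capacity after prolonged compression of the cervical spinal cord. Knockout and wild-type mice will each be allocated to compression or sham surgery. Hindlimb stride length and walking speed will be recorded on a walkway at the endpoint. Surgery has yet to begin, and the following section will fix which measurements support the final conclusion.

No claim about capacity will rest on gait alone. In female mice after 12 weeks of cervical compression, Mir21 knockouts have shorter hindlimb strides than wild types, yet swim faster and stay longer on a rotarod, a performance advantage of more than half. A similar reversal here would invert our conclusion, so all four groups will be assessed as follows.

**Swimming.** At the endpoint, mice will be filmed in water at 25–30°C. Speed will come from continuous swims without wall contact.

**Rotarod.** Mice will train on the rotating rod at low speed for 30 minutes daily over five days. We will average three runs accelerating from 3.5 to 35 rpm, capped at 500 seconds. Shams reach that cap, so swimming will serve for their comparison. We will forgo earlier scores as a precaution against training acting as rehabilitation.

**Sensitivity.** Before surgery and at the endpoint, mice will acclimatize for an hour, then receive ten touches per paw with a 0.4 g von Frey filament. Those withdrawing more than twice before surgery will be excluded from this analysis. Heat sensitivity will be the mean of three tail flick latencies.

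**Interpretation.** Strides will be compared at matched walking speed.

1. If gait and swimming rank the genotypes alike, we will keep using gait.
2. If they disagree and shams show the same gait difference, we will treat it as a baseline trait and compare each genotype with its own shams.
3. If they disagree only after injury, our first, exploratory follow-up will repeat gait and filament tests with a non-sedating analgesic and with vehicle. A gap that closes only with analgesic would support guarding against pain. One that persists while sensitivity falls would argue against paw sensitivity, leaving neck pain possible. No change in either would be inconclusive.

The performance tests have not been shown to be free of pain effects or to detect every deficit. We will therefore name the task behind each claim and report conflicting results separately.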